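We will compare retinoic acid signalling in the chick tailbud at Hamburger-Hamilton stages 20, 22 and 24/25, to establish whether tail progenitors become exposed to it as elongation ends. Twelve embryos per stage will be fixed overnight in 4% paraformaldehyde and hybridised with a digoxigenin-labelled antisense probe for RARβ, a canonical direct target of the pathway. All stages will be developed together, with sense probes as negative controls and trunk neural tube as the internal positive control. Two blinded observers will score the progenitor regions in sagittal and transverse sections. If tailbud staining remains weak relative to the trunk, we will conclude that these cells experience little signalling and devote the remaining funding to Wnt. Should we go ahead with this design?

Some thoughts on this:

The observers will be scoring stain that reflects RARβ transcript abundance. For weak staining to mean little retinoic acid, the probe must reach the cells, the scoring must be reliable, and tail progenitors must actually switch on RARβ when exposed.

Probe penetration worsens as embryos grow, but the tailbud is small and exposed, so good staining in the thicker trunk would largely settle that. Differences in colour development and observer bias also worry me little, given simultaneous processing, sense controls, blinding and twelve embryos per stage.

The response of the gene is much less secure. RARβ has a retinoic acid response element, but its induction also depends on receptors, cofactors and chromatin state, which differ between tissues. Trunk neural tube shows that the probe works and that trunk cells express the gene. It cannot show that tail progenitors would do so. These cells have a history of strong FGF and Wnt signalling, and FGF opposes retinoid responses, including RARβ expression. They could therefore encounter retinoic acid, and respond through other genes, while staining weakly. All 36 embryos would share that error.

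The comparison with trunk compounds it. Neural tube lies beside somites that make abundant retinoic acid, so a smaller local rise, sufficient to affect elongation, could still look faint. This is a live possibility because the late chick tailbud expresses the synthesising enzyme Raldh2 while the degrading enzyme Cyp26a1 declines.

I would not let this design decide the funding as it stands. I am sure that weak staining would be ambiguous, and I think a false negative is a substantial risk. Keep the staining series, but also culture equal-sized tailbud explants from each stage, trimmed free of somites, on retinoic acid reporter cells alongside trunk explants and a dose series. Move the money to Wnt only if that independent assay also shows little activity as elongation ends.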